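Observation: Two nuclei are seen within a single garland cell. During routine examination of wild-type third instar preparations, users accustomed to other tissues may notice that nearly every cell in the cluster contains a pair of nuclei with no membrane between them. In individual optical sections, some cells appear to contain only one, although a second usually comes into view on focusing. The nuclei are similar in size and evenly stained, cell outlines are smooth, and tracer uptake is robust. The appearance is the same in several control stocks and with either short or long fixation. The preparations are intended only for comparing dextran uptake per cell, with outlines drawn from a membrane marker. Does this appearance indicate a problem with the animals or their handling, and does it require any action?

No, this is normal and requires no corrective action. Garland cells are typically binucleate by the third instar, so two similar nuclei sharing one cytoplasm is the expected appearance and a useful way to recognise the tissue. Cells that seem to have one nucleus in a single section usually have the second above or below the focal plane. Smooth outlines, robust uptake and consistency across stocks and fixation times all indicate healthy preparations.

Continue with the dextran comparison as planned. Count each membrane outline as one cell, regardless of how many nuclei are visible, and do not use nuclear counts to estimate cell number. Measure at a consistent level, such as the widest section of each cell, and average the cells from each larva before comparing groups. If segmentation is automated, seed it from the membrane marker, because nuclear seeding tends to split these cells in two.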